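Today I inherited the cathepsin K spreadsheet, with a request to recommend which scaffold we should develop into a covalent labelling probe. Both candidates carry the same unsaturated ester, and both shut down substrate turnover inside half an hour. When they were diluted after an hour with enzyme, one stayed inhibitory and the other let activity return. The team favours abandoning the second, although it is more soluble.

I can't reject it on that evidence. These esters can occupy an enzyme quickly yet take hours to lock on, even when a close analogue is fast. I'll dilute samples 100-fold after 1 hour and after about 12, stability permitting, and express each final rate relative to vehicle-treated enzyme of the same age. If recovery holds up, the scaffold is reversible over that window. If it dwindles towards zero, I may have a usable probe that needs longer labelling, and I'll seek a stable adduct by mass spectrometry before recommending it.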